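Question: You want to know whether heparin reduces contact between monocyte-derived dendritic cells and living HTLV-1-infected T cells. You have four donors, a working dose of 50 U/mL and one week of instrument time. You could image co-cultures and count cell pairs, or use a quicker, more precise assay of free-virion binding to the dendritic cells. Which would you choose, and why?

Model answer: The two assays present the virus in different physical states, one enmeshed on a cell and one exposed in solution. Competition need not carry over between such states. A mesh can protect its contents, and a molecule that coats isolated particles can, through its many binding sites, make larger surfaces cling.

Infected T cells hold HTLV-1 in a surface biofilm that the quicker assay omits. That assay could show convincing inhibition even if heparin left cell pairing unchanged or increased it.

With plasmacytoid dendritic cells, heparin added to intact infected cells does increase contacts and interferon, probably by bridging, while transmission to reporter T cells is not detectably altered. This has little replication, and monocyte-derived cells may differ, so choose imaging and find out directly. Mix about 20,000 cells of each type in low-adherence plates, with and without heparin. Harvest gently at 4–5 hours, fix, and compare the frequency of true conjugates within donors, allowing for a change in either direction. Measure activation and transmission individually before saying anything about them.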